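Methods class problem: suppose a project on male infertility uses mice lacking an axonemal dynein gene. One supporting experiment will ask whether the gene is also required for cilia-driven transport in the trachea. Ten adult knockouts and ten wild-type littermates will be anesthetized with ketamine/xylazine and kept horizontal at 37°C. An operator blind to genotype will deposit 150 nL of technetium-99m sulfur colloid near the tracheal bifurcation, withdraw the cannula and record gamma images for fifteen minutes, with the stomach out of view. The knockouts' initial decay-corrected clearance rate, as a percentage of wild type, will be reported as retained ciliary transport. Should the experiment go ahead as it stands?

I want to know whether the knockout's clearance rate can be read as ciliary transport. Ketamine/xylazine may slow clearance, but both groups receive it, and littermates, controlled temperature and blinding cover the usual handling differences. Horizontal posture limits drainage, sulfur colloid is barely absorbed, and swallowed label in the stomach is out of view.

But would label stay put if the cilia did nothing? Taking the trachea as roughly 1 mm wide and 10 mm long, with 10 µm of surface liquid, I estimate about 300 nL lining the whole tube. A 150 nL drop is therefore a large local load. It could spread by capillarity, follow the cannula track or shift with breathing, especially in the first minutes, when I am measuring the rate. Mice with completely immotile cilia could then appear to retain transport.

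Could I treat that as a background shared by both groups? Even an equal background would inflate the ratio, and I have no reason to expect equality. If this dynein matters in the airway, adult knockouts will probably have accumulated secretions and chronic nasal obstruction. Those change both the surface receiving the drop and the breathing forces acting on it. Abnormal mucus could also stall label above cilia that still beat, so I cannot even be sure of the error's direction. A killed control would capture passive spreading but miss breathing.

A large deficit would still show impaired clearance. However, a result of 30% of wild type could mean either weakened cilia or no ciliary transport at all, and that distinction decides whether the gene is required.

I would not run it with the planned interpretation, because it risks crediting cilia with movement they did not cause. I would report the gamma result as total clearance, then excise and rinse the same tracheas and film ciliary beating and directed bead transport, resting the ciliary claim on those recordings.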